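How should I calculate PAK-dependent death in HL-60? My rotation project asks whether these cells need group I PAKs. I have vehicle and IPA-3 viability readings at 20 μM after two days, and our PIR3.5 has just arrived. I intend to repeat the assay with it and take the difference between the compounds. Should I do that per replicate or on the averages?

Check PIR3.5 against vehicle before planning any subtraction. At your dose and duration, expect it to kill most HL-60 cells, far more than IPA-3 does. The evidence is limited and the cause unknown, so run both compounds at 5, 10 and 20 μM for two days. Hold density constant, since it affects IPA-3 accumulation.

If PIR3.5 kills substantially, report it unsubtracted. That outcome leaves IPA-3's mechanism open. To answer your question, see whether an unrelated PAK inhibitor and genetic depletion reduce phospho-PAK as far as IPA-3 does and reproduce its killing.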